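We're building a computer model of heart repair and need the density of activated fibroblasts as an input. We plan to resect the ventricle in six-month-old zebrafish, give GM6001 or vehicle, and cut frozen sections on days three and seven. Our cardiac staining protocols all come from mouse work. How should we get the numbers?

Any definition of an activated fibroblast that you take from those protocols will be crossing species. A marker earns its reputation among a limited range of cells, and elsewhere it may pick out others. In inflamed mouse skin, for instance, several standard macrophage markers also appear on cells that probably belong to another lineage, inflating the macrophage count.

Your protocols would lead you to smooth muscle actin, Acta2, and your model would then treat other cells as fibroblasts. GM6001 increases interstitial Acta2-positive cells by day seven, but they lack a col1a2 fibroblast reporter. These hearts also have a separate peculiarity: during normal regeneration, fibroblasts activate without detectably raising acta2, so your vehicle input would be too low.

Don't enter Acta2 counts as activation, even under the name "myofibroblast-like". Identify fibroblasts with a col1a2 reporter, adding fli1a to exclude endocardium, which also transcribes col1a2. Measure their density and their expression of postnb and fn1a/b in both groups on both days, with uninjured hearts as the baseline, and give the model those values.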